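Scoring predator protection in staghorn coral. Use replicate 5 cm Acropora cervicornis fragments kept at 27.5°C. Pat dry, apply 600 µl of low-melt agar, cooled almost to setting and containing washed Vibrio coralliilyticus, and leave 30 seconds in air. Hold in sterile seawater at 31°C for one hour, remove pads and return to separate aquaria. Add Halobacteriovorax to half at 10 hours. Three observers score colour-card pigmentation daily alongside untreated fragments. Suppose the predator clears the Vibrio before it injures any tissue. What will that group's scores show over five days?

If the Vibrio never injures the tissue, any colour loss has to come from the procedure, so the main question is whether a warm pad could pale staghorn by itself. Your untreated fragments skip the drying, agar and heating, so they wouldn't separate such an effect from disease. However, low-melt agar close to setting is only at roughly 30 to 35°C, and 600 µl carries little heat and quickly equilibrates with wet tissue and skeleton. Thirty seconds in air is minor, and an hour at 31°C is far short of the days of exposure normally needed for bleaching at that temperature. To shift colour-card scores, the treatment would have to remove a substantial share of the symbionts or their pigment, which is unlikely at this dose.

The pad could also restrict oxygen exchange or abrade tissue on removal. That would matter if it stayed on overnight or had to be scraped off, but a soft gel lifted after an hour should cause little more than polyp retraction and mucus release. Retraction can make a patch look slightly lighter for a while, but it shouldn't produce progressive paling. A sterile-agar sham would be a useful confirmation, although I wouldn't expect it to change your reading.

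I expect the predator-treated fragments to stay at or near their starting pigmentation for all five days, tracking the untreated fragments. There may be an early dip of a fraction of a card step, comparable to disagreement among your observers, but there should be no sustained decline or spreading tissue loss. If the challenge takes, the Vibrio-only fragments should pale or lose tissue and separate from both groups, and that contrast is your evidence of protection because both challenged groups received the same pad treatment.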